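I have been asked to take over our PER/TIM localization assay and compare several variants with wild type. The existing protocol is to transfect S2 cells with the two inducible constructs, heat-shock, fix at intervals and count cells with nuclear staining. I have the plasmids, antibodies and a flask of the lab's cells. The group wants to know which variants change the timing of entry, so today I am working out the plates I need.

Each nucleus I count as positive reflects a transport chain: importin α1 binds TIM, and TIM carries PER. Some sublines apparently have too little importin, so the existing protocol could give late, partial entry for everything and blur the variants together.

My first and most important job is therefore to test our cells. I will blot for importin α1 and run wild-type PER and TIM with either importin α1 or empty vector. Earlier or more complete entry with importin would indicate limiting capacity. The construct must be full length, since removing the importin-β-binding domain tightens TIM binding but impairs import.

If capacity is limiting, each variant gets inducible PER and TIM plus a fixed amount of constitutive importin plasmid. I will keep unsupplemented partner wells in case excess hides a subtle defect. If entry is already efficient, I can probably skip supplementation and confirm dependence by knockdown, which should strand PER and TIM in the cytoplasm while CLOCK stays nuclear.

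I need three controls with importin added. PER alone should remain cytoplasmic, TIM alone should stain uniformly in up to half the cells, and mutating TIM's nuclear localization signal should keep both partners out.

About two days after transfection, I will heat-shock at 37°C for 30 minutes and fix at 0, 1, 2, 3, 4, 6 and 8 hours. I will blind-score at least 100 cells per condition, separating nuclear from uniform, and compare onset and plateau within this subline.

If importin shortens the lag, I will report that import capacity contributes. The evidence for subline shortages is thin, so I will rely on my pilot. A real timing step also remains possible, because phosphorylation regulates entry and efficient importers can still lag for hours. Since extra importin does not seem to change period in flies, any clock claim will need pacemaker neurons.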